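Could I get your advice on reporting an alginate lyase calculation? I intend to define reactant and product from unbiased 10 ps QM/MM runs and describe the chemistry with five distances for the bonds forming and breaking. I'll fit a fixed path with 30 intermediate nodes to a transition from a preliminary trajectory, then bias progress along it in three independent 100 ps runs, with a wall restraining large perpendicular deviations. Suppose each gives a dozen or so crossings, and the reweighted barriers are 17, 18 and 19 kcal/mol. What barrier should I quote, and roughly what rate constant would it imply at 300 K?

I'd quote 18 ± 1 kcal/mol, as the mean and standard deviation of three runs, which implies a rate constant of roughly 0.5 s⁻¹ at 300 K.

That comes from the Eyring equation with a transmission coefficient of one. The prefactor is 6.25 × 10¹² s⁻¹ and RT is 0.596 kcal/mol, so k = 6.25 × 10¹² × exp(−18/0.596). Each kcal/mol changes the rate about fivefold, so your spread corresponds to roughly 0.1 to 3 s⁻¹.

Does it matter that the path came from one transition and stays fixed? All three runs share it, so their agreement can't settle that. But the path only has to measure progress through the right channel. Your five distances cover the bond changes, the endpoints come from unbiased sampling, and the wall only restrains large deviations, so the system can relax sideways from an imperfect reference. A serious distortion would require the preferred route to lie beyond the wall or the coordinate to miss a slow step. Nothing you describe suggests either, and a dozen or so crossings per run with similar barriers is what a workable coordinate should give. I'd keep the path.

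Report the result as the barrier for this chemical step at your QM/MM level, with ±1 identified as sampling variation and the rate as an order-of-magnitude estimate.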